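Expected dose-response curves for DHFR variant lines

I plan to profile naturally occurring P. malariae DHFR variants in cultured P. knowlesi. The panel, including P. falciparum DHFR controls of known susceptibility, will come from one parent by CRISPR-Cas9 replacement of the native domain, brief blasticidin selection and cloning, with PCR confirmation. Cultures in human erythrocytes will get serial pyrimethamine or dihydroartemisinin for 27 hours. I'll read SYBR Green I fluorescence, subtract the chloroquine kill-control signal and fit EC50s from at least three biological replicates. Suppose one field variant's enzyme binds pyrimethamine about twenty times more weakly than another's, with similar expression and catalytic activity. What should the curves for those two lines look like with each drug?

Pyrimethamine competes with dihydrofolate at DHFR, starving the parasite of the thymidylate it needs to make DNA. SYBR Green reports that DNA, and 27 hours covers roughly one P. knowlesi cycle, including replication. With similar expression and catalysis, an enzyme that binds the drug more weakly needs correspondingly more of it for the same inhibition.

Could editing or selection shift susceptibility too? To confuse this comparison, it would have to affect the two lines differently. They share a parent and a procedure, and blasticidin acts on translation, with a resistance marker that gives no antifolate protection, so that is very unlikely.

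Expect two roughly parallel sigmoid pyrimethamine curves with similar plateaus, with the weaker-binding line shifted to the right. Its EC50 should be roughly twentyfold higher, or about 1.3 log units, although the exact ratio also depends on substrate affinity. Make the dilution series wide enough to capture both plateaus. Dihydroartemisinin acts independently of DHFR, so those curves should essentially overlap, with EC50s in the low nanomolar range.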